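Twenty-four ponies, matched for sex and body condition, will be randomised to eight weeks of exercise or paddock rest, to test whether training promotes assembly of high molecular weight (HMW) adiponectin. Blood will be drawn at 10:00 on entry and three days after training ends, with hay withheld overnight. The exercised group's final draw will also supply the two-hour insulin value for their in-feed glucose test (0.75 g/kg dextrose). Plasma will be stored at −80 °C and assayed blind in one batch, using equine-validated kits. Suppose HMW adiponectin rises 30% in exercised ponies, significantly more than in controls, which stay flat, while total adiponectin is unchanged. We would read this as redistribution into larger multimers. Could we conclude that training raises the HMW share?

If HMW adiponectin rises 30% while total is unchanged, the HMW share has risen in those samples. What I need to settle is whether training caused it.

Randomisation with matching deals with sex and starting condition, and concurrent controls cover season. Storage at −80 °C and one blinded batch with equine-validated kits leave little room for an assay bias between groups. Sampling at 10:00 fixes time of day, and three days should let the immediate effects of the last exercise bout pass. Any fat loss would be part of the training effect.

Hay is withheld overnight, so the samples look uniformly fasted. But the exercised group's final draw is also the two-hour value for an in-feed glucose test. Those ponies must therefore eat dextrose at about 08:00, roughly 190 g for a 250 kg animal. As described, their entry samples and both control samples are fasted. The only samples taken after a sugar load are exactly the ones showing the rise.

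Could two hours be enough to matter? Adiponectin is abundant and turns over fairly slowly, which argues against a large meal effect. However, ponies can mount very large insulin responses to this dose, and insulin influences adiponectin secretion, while the multimers differ in release and clearance. I can't predict the size or even the direction of an acute change in HMW, so I can't assume it is small beside 30%. An unchanged total argues against a simple plasma volume shift, but it says nothing about a shift between forms, which is the very thing being claimed. Adjusting for insulin wouldn't rescue this, since feeding and training coincide completely.

Separating them costs one extra blood draw. A rise in fasted samples would support an effect of training on the HMW share, although assembly would remain one possible mechanism alongside selective secretion or slower clearance.

As planned, then, I couldn't conclude that training raises the HMW share. I would take the final adiponectin sample fasted at 10:00 in both groups, give the exercised ponies their dextrose afterwards, and draw their insulin sample separately two hours later.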